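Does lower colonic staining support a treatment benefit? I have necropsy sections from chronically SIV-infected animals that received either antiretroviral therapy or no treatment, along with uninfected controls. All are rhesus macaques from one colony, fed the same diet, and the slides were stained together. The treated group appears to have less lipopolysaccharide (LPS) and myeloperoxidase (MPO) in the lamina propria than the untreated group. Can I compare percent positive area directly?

Ranking groups by these stains goes wrong when it crosses species, since a healthy African green monkey with a sound barrier can show as much signal as a chronically infected rhesus. You have only rhesus, with matched uninfected controls, so go ahead and compare directly.

Score about ten fields per animal at 200×, blind to treatment, and average the percent positive area for each marker. Then compare those animal means across your three groups. A shift toward uninfected levels in treated animals supports less microbial leakage and inflammation.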